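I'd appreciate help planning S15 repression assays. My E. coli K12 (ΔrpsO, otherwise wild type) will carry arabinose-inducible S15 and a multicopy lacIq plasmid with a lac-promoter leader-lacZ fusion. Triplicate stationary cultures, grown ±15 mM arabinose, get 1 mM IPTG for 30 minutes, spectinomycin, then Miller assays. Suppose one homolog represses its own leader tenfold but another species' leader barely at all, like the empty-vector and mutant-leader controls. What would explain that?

The natural reading is that this homolog recognizes features of its own leader that the other leader lacks. S15's rRNA site is highly conserved, but its regulatory mRNA structures differ greatly between bacterial groups and can rely on different protein contacts.

Could the difference be a general effect of supplying S15 to a ΔrpsO strain? Restoring ribosome assembly can alter growth and translation, but that would affect both reporters and the mutant leader too. The tenfold repression shows that the protein is made and active, while the flat empty-vector and mutant-leader controls show that it requires both S15 and an intact leader. Neither arabinose nor a growth change explains that pattern.

Leader specificity therefore holds: at this expression level, the homolog either binds the foreign leader too weakly or binds without blocking translation. Pairing that leader with its own S15 in your panel will confirm that it is repressible in E. coli, and a binding assay would distinguish the two mechanisms.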